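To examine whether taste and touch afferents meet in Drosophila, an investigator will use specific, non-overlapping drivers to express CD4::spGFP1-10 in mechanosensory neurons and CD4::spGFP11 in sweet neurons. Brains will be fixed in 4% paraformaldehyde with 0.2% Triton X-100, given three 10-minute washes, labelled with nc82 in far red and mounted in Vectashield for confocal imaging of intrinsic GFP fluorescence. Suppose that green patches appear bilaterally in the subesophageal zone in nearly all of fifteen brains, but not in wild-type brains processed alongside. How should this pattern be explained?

The patches are best explained by GFP reconstitution where mechanosensory and sweet afferents come into close membrane contact in the subesophageal zone.

CD4 displays each fragment on the outside of the neuron that makes it. Because the drivers do not overlap, no cell makes both, and a complete GFP can assemble only where the two membranes lie within roughly tens of nanometres. Both kinds of afferent project to this region from the two sides of the mouthparts, so a bilateral pattern repeated in nearly all fifteen brains fits the anatomy. Its absence from wild-type brains argues against autofluorescence or a fixation artefact, and the far-red nc82 label is spectrally well separated from GFP.

Wild-type brains lack both fragments, so could one fragment be glowing alone? It would have to form an effective fluorophore without its partner. GFP11 is a peptide of about 16 residues with no chromophore. GFP1-10 contains the chromophore-forming residues but needs the eleventh strand to complete the barrel and become appreciably fluorescent. Some anti-GFP antibodies recognize GFP1-10 alone, but this experiment images intrinsic fluorescence, so an unpaired fragment cannot reasonably account for distinct green patches.

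The investigator can conclude that the two afferent populations meet reproducibly in this region. Since CD4 is distributed over the neuronal membrane, the signal marks close apposition, whether or not a synapse is present there.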